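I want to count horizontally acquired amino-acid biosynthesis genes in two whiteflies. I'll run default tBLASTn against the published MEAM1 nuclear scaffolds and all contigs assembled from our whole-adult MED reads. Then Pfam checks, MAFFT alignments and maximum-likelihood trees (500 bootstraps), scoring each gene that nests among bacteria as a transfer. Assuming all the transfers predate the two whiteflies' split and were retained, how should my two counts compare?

Shared, retained transfers should give equal counts. However, whole adults contain Portiera and usually secondary symbionts such as Hamiltonella, so the unfiltered MED contigs will include bacterial genomes, which the MEAM1 nuclear scaffolds largely exclude. Portiera carries many amino-acid biosynthesis genes. These will pass the Pfam checks and nest among bacteria with strong support, because they are bacterial. Trees cannot show which genome a gene resides in, so I need to remove symbiont contigs and require linkage to insect genes, supported by coverage and any introns. After that, the counts should roughly match. As planned, MED will score substantially higher, because symbiont genes will be miscounted as transfers.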